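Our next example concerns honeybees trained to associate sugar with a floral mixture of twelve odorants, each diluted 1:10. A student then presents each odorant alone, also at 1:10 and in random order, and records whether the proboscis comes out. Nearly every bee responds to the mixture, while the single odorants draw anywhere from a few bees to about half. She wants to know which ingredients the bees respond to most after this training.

Each score arises when memory and stimulus strength together push a bee past her response threshold. If strong odours push nearly every bee past it, unequal learning is hidden, and we must also test about tenfold below the weakest training concentration. But look at her scores. Even the best ingredient draws only about half the bees, so there is no ceiling to remove. She can analyse the data she has. She should run Cochran's Q, compare each odorant with the mixture by McNemar tests at 0.05/12, and report the proportions.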